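Skimming the geminivirus pictures, I'd have said that the coat mutants assemble properly. These plant viruses normally have two fused shells, and the mutants show plenty of twins. But those twins are separate shells, probably held together by DNA, without the true full-width seam. A matching profile doesn't establish what something is.

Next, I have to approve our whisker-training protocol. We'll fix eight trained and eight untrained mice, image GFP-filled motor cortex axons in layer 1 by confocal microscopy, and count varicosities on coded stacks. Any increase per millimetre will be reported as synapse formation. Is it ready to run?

Here too, profile alone decides identity, so imitations will be counted. Varicosities are my twins, and the seam I can't see is the synaptic contact. If training merely added bulges around mitochondria, we'd announce new synapses. New contacts on smooth stretches would meanwhile escape us.

So it needs amending. Varicosity counts can err both ways, and reports conflict too much for me to adopt anyone's factor unchecked. I'll add volume electron microscopy of imaged axons from each group, to measure how many swellings are synaptic (fraction p) and how many presynaptic sites we catch (fraction s), then scale each density by p/s. If we can't get instrument time, the outcome becomes "varicosity density", with a labelled range of assumptions for both errors.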